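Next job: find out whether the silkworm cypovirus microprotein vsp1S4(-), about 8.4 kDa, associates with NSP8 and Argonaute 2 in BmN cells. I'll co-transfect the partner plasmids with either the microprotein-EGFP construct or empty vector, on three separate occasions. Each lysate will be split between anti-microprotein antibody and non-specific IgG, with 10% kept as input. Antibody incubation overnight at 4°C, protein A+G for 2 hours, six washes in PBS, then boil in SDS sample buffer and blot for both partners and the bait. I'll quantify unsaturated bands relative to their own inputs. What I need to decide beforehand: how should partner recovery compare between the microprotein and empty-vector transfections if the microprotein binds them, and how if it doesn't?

I'll follow the partners from lysate to blot. Both transfections contain them, but only one contains bait, since uninfected BmN cells have no viral microprotein. A partner can reach the eluate through the bait or by sticking to antibody, beads or tube. PBS washes are mild, so some sticking is likely, but it would have to be both substantial and bait-dependent to fool me. The empty-vector sample measures direct antibody cross-reaction, and the IgG sample measures stickiness or aggregation in the bait-containing lysate. Dividing by each input corrects for differences in partner expression.

I could also lose a real complex during the overnight incubation and six washes, or the antibody could compete for the binding surface on such a small protein. That limits what a negative means, but it cannot create a positive. I should see the fusion at roughly 35 kDa in the eluate, and because boiling releases antibody chains too, I'll use detection that avoids the heavy chain near NSP8.

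Finally, a partner might arrive through EGFP or bridging RNA. EGFP is usually a poor binder, so I doubt it would give strong enrichment. RNA bridging is more credible with Argonaute 2, but it would still be association, which is what I am asking. EGFP-only and RNase controls would refine a positive result.

If the microprotein associates with a partner, I expect the fraction of input recovered with anti-microprotein antibody to be clearly higher in the microprotein transfection than with empty vector on all three occasions, with empty vector and both IgG samples near background. If it doesn't, recovery should be similarly low in both transfections, despite good bait capture and clear partner inputs. I'll judge each partner separately, and read enrichment as association in the lysate without claiming direct contact.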